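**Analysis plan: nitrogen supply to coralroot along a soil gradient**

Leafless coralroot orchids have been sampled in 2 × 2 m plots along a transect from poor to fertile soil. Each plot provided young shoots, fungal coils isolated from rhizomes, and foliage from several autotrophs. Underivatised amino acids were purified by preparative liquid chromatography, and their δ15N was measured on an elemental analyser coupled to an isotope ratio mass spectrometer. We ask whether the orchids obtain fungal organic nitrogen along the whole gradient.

**Contrasts.** Within every plot, we will compute shoot minus mean autotroph δ15N (ε) and shoot minus fungal δ15N (Δ), individually for glutamic acid (Glu) and phenylalanine (Phe).

**Decision rule.** Uptake will be considered supported where εGlu and εPhe are both clearly positive, given reference variability, and ΔPhe exceeds ΔGlu.

**Rationale.** Shoots will not be classified by Glu − Phe. Mycoheterotrophs largely retain the elevated Glu of their fungus but enrich Phe by something like 10–20‰, which returns the difference to an autotrophic value. This arises in the organisms, so it applies whichever instrument is used.

**Checks.** Because evidence for that offset is sparse, we will rely on our own fungal measurements, confirming that (Glu − Phe + 8.4)/7.6 + 1 is approximately 2–3 for the coils. Standards will be run through the purification to detect fractionation. Conclusions will be compared with bulk δ13C, δ15N and nitrogen content.

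**Scope.** Changes in ε along the transect will not be read as changes in dependence, and no inference about carbon will be drawn from them.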